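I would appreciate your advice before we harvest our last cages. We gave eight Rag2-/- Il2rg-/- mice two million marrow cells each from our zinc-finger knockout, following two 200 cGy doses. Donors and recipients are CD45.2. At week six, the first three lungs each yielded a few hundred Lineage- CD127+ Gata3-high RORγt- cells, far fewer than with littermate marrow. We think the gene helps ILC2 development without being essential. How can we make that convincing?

The natural move is to repeat the stain on more recipients, but you could simply be recounting host cells. This strain sometimes retains immature Gata3-high lung cells, potentially enough to explain your whole population. Labs disagree on this, so check yours.

Stain matched, irradiated, untransplanted hosts beside both groups, adding ST2 and CD25, which those host cells lack. The double-positive gate should be essentially empty in them and clearly filled by littermate marrow. Knockout counts well above background would support your interpretation. Gata3 alone leaves it unresolved, pending genotyping of sorted cells.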